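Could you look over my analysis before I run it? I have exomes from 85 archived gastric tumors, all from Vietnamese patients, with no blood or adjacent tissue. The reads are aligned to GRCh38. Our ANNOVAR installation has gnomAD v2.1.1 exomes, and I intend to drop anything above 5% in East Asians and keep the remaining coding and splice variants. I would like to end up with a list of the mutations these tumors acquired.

Update the database first. Its sample size makes listed common frequencies precise, but some very common alleles are not listed at all, and those will resemble recurrent mutations. With a setup like yours, a current release could remove roughly a quarter more variants, though ancestry and quality filters may change that.

1. Normalize the calls and annotate them with current East Asian frequencies. Keep missing values distinct from zero.
2. Remove anything above 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Vietnamese panel. Expect smaller gains from the extra sources than from the upgrade.
3. Run identical calls through both exome releases and calculate 100 × (new removed − old removed) / old removed. Split the gain by variant type and by previously missing versus below the cutoff.
4. Inspect quality flags and allele numbers for variants common only in exomes, since removals can include artifacts and real mutations.
5. Check recurrent survivors against another local resource. Flag candidates as possibly inherited if over half their carriers have allele fractions of 40–60%.

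Report the result as candidates, because confirmation requires matched normal tissue.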